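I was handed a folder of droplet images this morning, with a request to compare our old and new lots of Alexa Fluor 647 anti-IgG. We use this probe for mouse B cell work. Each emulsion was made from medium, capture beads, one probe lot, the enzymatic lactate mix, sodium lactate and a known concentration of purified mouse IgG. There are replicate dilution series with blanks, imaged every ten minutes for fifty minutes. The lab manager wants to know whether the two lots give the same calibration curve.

What catches my eye is Alexa Fluor 647 sharing a droplet with lactate enzymes. When live B cells are also inside, a sizable share of droplets can lose their fluorescence, and bead ratios stop being a trustworthy measure of IgG. That takes cells and mix together, though. The IgG here is purified protein, and nothing in these emulsions is alive. I can treat this as an ordinary lot comparison.

First I will confirm that both lots were used at the same concentration and imaged with the same settings. Then I will segment the droplets and remove any that are merged, wrongly sized, missing beads or cut by an image seam.

Next I will subtract the camera background and divide bead fluorescence by the fluorescence in the rest of each droplet. The time series will show when binding has leveled off, and I will use the same frame after that point for both lots.

For each emulsion I will take the median ratio. The independently prepared series are my replicates, since droplets from one tube share any pipetting error.

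Then I will plot ratio against IgG concentration and fit the same binding model to each lot. I will fit only the rising part, because excess IgG can saturate the beads and hold probe in solution. The blank mean plus three standard deviations, converted through each curve, gives me a detection limit.

Finally, I will read the new lot's standards off the old lot's curve and calculate recovery as 100 × estimated concentration / known concentration. If recovery, scatter and detection limit meet our usual acceptance limits across the working range, I will report that the calibrations agree. Otherwise, the new lot gets its own curve.

The folder holds everything this question needs. The manager will get the overlaid curves and a recovery table.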